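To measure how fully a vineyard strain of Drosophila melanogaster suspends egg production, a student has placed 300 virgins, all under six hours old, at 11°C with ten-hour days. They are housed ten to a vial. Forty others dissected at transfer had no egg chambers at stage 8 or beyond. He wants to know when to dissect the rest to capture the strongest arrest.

Visible yolk reflects both deposition and removal. Starting from zero, the positive fraction therefore equals cumulative entries into the yolky state minus exits, divided by the number of females. Deposition probably precedes arrest, making roughly half positive within two weeks. Inferred resorption then dominates, giving a minimum near three weeks. Arrest subsequently weakens despite the cold, restoring about half by six to nine weeks. It follows that waiting longer can overshoot the deepest arrest. Because evidence for the timing is limited, he should dissect four vials at weeks 1, 2, 3, 4, 6 and 9 and locate this strain's minimum.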